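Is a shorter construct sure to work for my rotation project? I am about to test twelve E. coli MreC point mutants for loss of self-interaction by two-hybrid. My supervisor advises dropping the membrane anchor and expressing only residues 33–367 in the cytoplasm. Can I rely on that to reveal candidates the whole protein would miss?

Yes, for MreC this format does uncover mutants that look wild type at full length and would otherwise be passed over. Whether your twelve include any depends on the mutations, since some stay positive either way.

Put each change in both fusions, leave out any signal peptide, and run wild-type and empty-vector controls. Loss of color makes a mutant a candidate, because poor folding or proteolysis could produce it too. Follow your supervisor's advice, immunoblot the negatives for degradation, and retest them by crosslinking the full-length protein.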